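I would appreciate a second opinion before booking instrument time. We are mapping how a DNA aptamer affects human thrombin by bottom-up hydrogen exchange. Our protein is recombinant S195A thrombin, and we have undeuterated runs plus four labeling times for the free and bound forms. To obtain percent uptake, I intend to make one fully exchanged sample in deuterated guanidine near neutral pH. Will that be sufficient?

Go ahead with the single, ordinary control. Extra care is warranted when a protease is active, because it may cleave itself during the long incubation, even in strong denaturant, and lose peptides containing its target residues. In that case one prepares controls with and without an active-site inhibitor, the latter to recover a catalytic peptide hidden by covalent modification. Your S195A substitution removes the serine nucleophile, so the protein is catalytically dead for this purpose and an inhibitor would add nothing.

Dilute the free protein into 6 M deuterated guanidine with reductant, keeping the deuterium fraction equal to that of your time courses. Allow about three hours at 25 °C, then quench, digest and measure it exactly as before.

For every peptide, subtract the undeuterated centroid from both the labeled centroid and the control centroid. Divide the first difference by the second and multiply by 100. The same control serves both the free and aptamer-bound forms. If an occasional peptide gives no usable control signal, label its uptake as uncorrected and compare the two states directly.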